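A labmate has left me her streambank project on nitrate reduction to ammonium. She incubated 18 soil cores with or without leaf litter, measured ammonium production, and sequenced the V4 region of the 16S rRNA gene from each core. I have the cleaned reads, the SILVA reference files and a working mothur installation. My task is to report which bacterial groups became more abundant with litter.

Do my references need special labels? Adding gene clades to every rank helps when a marker's tree conflicts with organismal taxonomy, as nrfA's does, because classifier votes then scatter across unrelated taxa. These reads are 16S rRNA, however, which broadly tracks organismal descent and underlies SILVA's taxonomy. Prefixes would add little. I will cluster as usual, run classify.seqs against the standard lineages with the customary bootstrap cutoff of 80, and compare abundances between litter treatments. Each responding OTU will be reported at its deepest supported rank.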